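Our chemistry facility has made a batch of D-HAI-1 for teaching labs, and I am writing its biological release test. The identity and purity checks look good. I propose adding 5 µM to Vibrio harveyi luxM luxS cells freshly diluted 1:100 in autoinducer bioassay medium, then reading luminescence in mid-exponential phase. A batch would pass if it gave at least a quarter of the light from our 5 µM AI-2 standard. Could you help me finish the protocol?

That threshold would probably reject perfectly good material. Under these conditions, expect active HAI-1 to yield only about one part in a thousand of the AI-2 light. It partly inhibits its own receptor while the others go on phosphorylating their shared relay. Base release on its ability to enhance a little AI-2.

1. Specify the read time and the signals present then. Your cells retain CqsA, whose product, CAI-1, accumulates chiefly near stationary phase. If the background is uncertain, assay timed culture fluids with signal-specific reporters.

2. Describe near-darkness as expected for the batch alone. The appropriate comparison is a luxS cqsA mutant, which is dark despite making its own HAI-1.

3. Set limits from luminescence data only. Potency in a kinase or exoprotease assay does not translate into brightness.

4. Qualify the test with a trusted lot, crossing it with AI-2 at 0, 0.1, 0.25, 1, 5 and 25 µM each. Avoid the AI-2 plateau, above roughly 5 µM, for routine testing. At 0.1–0.25 µM AI-2, look for about a twofold lift from 0.1 µM HAI-1. More HAI-1 is unlikely to add anything, so this demonstrates activity without measuring exact potency.

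5. Compute R = (light − blank) / optical density. Require R(both) to exceed R(HAI-1) + R(AI-2) − R(vehicle) by more than replicate scatter.

6. Run the trusted lot beside each batch, and suspect the batch if only the trusted lot boosts AI-2. Confirm the isomer too, since L-HAI-1 is essentially inactive.

7. During validation, take both early and 14–16 hour readings, and compare a triple synthase mutant with and without supplied CAI-1. Late brightness may depend on that second signal, although this remains an inference.

Experience differs between laboratories, so confirm these magnitudes locally before fixing the specification. They should not be applied to overnight tests, spent-medium samples or receptor-mutant reporters.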